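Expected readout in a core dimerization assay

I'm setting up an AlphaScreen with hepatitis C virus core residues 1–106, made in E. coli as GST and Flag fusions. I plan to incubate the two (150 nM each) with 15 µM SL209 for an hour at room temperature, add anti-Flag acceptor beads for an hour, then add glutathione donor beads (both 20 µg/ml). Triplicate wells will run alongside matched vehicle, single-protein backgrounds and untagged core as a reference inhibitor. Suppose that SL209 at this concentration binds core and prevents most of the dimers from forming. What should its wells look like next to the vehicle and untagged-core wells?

Let's draw what makes light: a glutathione donor bead holds GST-core, an anti-Flag acceptor holds Flag-core, and core association brings them close enough for singlet oxygen to cross. Then we ask what else each part does.

We start with the tags and beads. GST dimerizes, but that only pairs GST-core with itself and recruits no acceptor. Beads could stabilize surviving complexes through multivalent contact, and 150 nM protein may exceed some of their capacity. However, the inhibitor arrives first and remains present, and the amount of each tag is the same in every paired well. These effects could change the size of the drop, but are unlikely to erase it.

Next comes what travels with the protein. This basic fragment can carry E. coli nucleic acid, which might bridge the two fusions. To hide inhibition, such bridging would have to supply most of the signal independently of core dimerization. We have no particular evidence of that here, so at most we would expect some residual signal.

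Finally, SL209 could absorb light or quench singlet oxygen, and its solvent could affect binding. Matched vehicle covers the solvent. Any quenching at 15 µM is probably modest and would deepen the drop, which matters for proving a mechanism but does not reverse our prediction.

We should therefore see SL209 wells well below vehicle, approaching the low signal of wells with an effective dose of untagged core, and probably somewhat above the single-protein backgrounds. The percentage drop need not exactly equal the percentage of dimers lost.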